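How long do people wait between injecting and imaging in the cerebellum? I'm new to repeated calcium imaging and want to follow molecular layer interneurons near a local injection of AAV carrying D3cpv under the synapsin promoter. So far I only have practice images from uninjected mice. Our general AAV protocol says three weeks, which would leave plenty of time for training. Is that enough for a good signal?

Best answer: You should have signal by days 3–4. What limits you is survival, because these interneurons may be usable only until about day 6. Mannitol roughly doubles that when given intraperitoneally as a 15% solution, at 30 mL/kg, 15 minutes ahead of the virus. Three weeks overshoots either way.

Choose your last day first. With injection as day 0, use day 10 with mannitol and day 5 without. Subtract (number of sessions − 1) × days between sessions to find your latest start. For instance, four sessions at two-day intervals must start by day 4 even with mannitol, leaving almost no slack.

Do the familiarization before surgery, since recovery takes about three days. For lengthy head-fixed training, fit the headplate in a separate, earlier operation.

Treat these numbers as provisional, since the data are sparse and lower titers or more distant cells may give you much longer. Revisit pilot cells every two to three days from day 3, and set your cutoff two to three days before any axon beading, swelling or disappearance. Normal resting calcium is no guarantee of health.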